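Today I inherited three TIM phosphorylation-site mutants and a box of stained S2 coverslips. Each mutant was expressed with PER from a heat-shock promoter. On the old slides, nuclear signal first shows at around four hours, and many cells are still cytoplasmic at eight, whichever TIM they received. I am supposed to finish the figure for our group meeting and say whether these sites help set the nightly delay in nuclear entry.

A stained nucleus on these slides is the end of a chain: the proteins accumulate, TIM binds PER, and importin α1 binds TIM to bring them in. If our subline has little importin, that last link could set the pace for all four TIM constructs. Their similarity would then say little about the phosphorylation sites.

My first job is to split wild-type PER and TIM transfections between empty vector and full-length importin α1. Faster or more complete entry with importin would expose limited capacity. I will also blot our cells for it, since the idea that sublines run short rests mostly on inference and few replicates.

Unless the pilot shows ample capacity, each mutant gets repeated with inducible PER and a constant dose of constitutive importin plasmid. Each also gets wells without it, in case surplus importin covers up a small defect. A construct lacking the importin-β-binding domain will not do, as it grips TIM better but imports poorly.

Among supplemented controls, I expect PER without TIM to stay outside the nucleus, TIM without PER to look uniform in at most about half the cells, and a TIM nuclear localization signal mutant to block both proteins.

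If I transfect on Monday, Wednesday brings a 30-minute heat shock at 37°C. I will fix every two hours through eight, plus zero, one and three to catch early entry. With labels hidden, I will classify at least 100 cells per condition as cytoplasmic, uniform or nuclear, then compare onsets and plateaus in this subline only.

Should fresh cells import efficiently, supplementation may be unnecessary. Knocking down importin α1 should then strand PER and TIM while leaving CLOCK nuclear.

For now, my caption will say that the lag may reflect low importin α1. If supplementation shortens it, I can say import capacity contributes. Phosphorylation could still impose a real wait, but importin does not seem to limit fly period, so the nightly delay must be checked in pacemaker neurons.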